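Anyone making a fluorescent protein in bacteria would expect stronger induction to give a better preparation. But the protein smURFP needs a pigment, and under strong induction most chains end up without it, probably because the supply can't keep pace. Gentle induction fills a larger share of them. Turning up the control that makes something can leave less of it in usable form.

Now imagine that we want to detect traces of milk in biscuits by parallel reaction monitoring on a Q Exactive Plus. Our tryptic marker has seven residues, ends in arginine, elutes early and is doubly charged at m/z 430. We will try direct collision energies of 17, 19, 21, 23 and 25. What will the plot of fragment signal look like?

You may have sketched a hill centred on 21, since that's what the customary normalized energy of 27 converts to. But notice that we have no really mild condition. If every setting is already excessive, you see only the far slope. Collision energy is our inducer, and useful fragments are our pigmented protein, though the mechanism differs: extra energy probably smashes the fragments further. So expect a falling line. Crown 17 the winner, and you may miss lightly contaminated biscuits.

The bacteria can't tell you how far down to go. You have to know that on this instrument, short, doubly charged, arginine-terminated peptides near m/z 400-460 usually do best at 10-12, half the converted value. Start at 10, the lowest allowed, and climb in twos until signal clearly drops. Even then you may see no hill. In that case take 10, and record that the true optimum could be lower.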